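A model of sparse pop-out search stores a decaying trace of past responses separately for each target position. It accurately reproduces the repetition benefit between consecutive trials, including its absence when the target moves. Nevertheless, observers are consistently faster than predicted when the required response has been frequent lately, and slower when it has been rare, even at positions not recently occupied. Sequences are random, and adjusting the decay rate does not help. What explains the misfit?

Most likely the model ties older responses too strictly to position. Priming can look entirely position-specific one trial back, yet reach other positions from two or more trials back. Random sequences contain plenty of local imbalances, so this transfer favours whichever response has been common lately. Changing the decay rate cannot help, because it only alters how long a trace lasts at its own position.

To check, regress the current residuals on whether the response at each of the last 15 or so lags matches the present one, separately for same and different positions. Code lags before excluding trials. Look for different-position benefits beyond lag one, and whether they fall with distance from the earlier target.

The mechanism is unsettled, so try these versions:

- Weight each trace by exp(−d/σ), where d is that distance and σ is fitted. Compare this with strict specificity and complete transfer. A fixed spread can predict too much transfer at lag one and too little later, so also try letting it widen with age.
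- Keep the local traces and add one global, exponentially weighted average of past responses, with its own weight and a slower decay. A time constant of five to ten trials is a reasonable starting value. This predicts small, slowly fading benefits regardless of distance. If it predicts too much immediate benefit when the target moves, allow a small cost for repeating the response at a new position.

Compare the versions on held-out data, refitting the local decay, which may have been absorbing some of the slow effect. Overlay predicted and observed lag profiles too, since even the best model can get the timing of transfer wrong.

If each response corresponds to one stimulus feature, the bias could concern either the feature or the action. Mapping two features to each key would separate them.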